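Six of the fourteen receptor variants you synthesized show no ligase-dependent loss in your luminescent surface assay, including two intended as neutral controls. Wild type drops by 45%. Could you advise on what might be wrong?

With two neutral controls failing, we would first suspect the assay conditions, particularly the ratio of receptor to ligase, and would not yet call any of the six resistant. A 45% drop is a modest window, and excess receptor or poor ligase delivery could erase it.

The quickest check is each variant's raw luminescence without ligase, alongside the plate map. Unusually bright variants may be saturating the ligase and need less DNA or a weaker promoter. Those near background are probably poorly expressed or retained inside the cell, leaving little surface signal to lose. A lytic reading of total receptor separates the two, as retention gives a low surface signal despite a reasonable total. If the six share a plate edge, transfection mix or DNA batch, suspect handling and repeat with fresh preparations in randomized inner wells.

Next comes a construct error or sample mix-up. Whole-plasmid sequencing of the tubes actually used will settle that, and any incorrect construct should be remade. It is also possible that the controls are not neutral, especially if they alter a cytoplasmic lysine, the transmembrane helix or the spacing between them.

For the repeat, we suggest testing wild type, one responsive variant and all six at the current receptor DNA dose, one third and one tenth. Hold ligase constant and balance total DNA with empty vector. Compare active with catalytically inactive ligase in triplicate on three days, normalizing to a cotransfected reporter and expressing each variant relative to its own inactive control. Loss that appears at lower doses points to saturation.

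If sequence-verified variants still resist at surface levels matching wild type, use flow cytometry gated on ligase-positive cells, which removes the signal from cells that received only receptor. Resistance there is probably real, and you would need new neutral controls, ideally in the ectodomain. In a single-pass receptor, even conservative helix substitutions may interfere without removing anything the ligase needs. Before calling such residues required, test a polyvaline helix of equal length, since normal ligase-dependent loss would show that the replaced side chains are dispensable. Please send us the six variant IDs and identify the two controls so that we can check their synthesis and plate records.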